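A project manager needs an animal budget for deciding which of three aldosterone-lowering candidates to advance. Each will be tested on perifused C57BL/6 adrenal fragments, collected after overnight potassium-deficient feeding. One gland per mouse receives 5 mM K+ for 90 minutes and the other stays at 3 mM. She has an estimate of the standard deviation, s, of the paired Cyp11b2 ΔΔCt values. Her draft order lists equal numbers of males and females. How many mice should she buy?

Start from the available signal. Female fragments roughly double Cyp11b2, giving ΔΔCt ≈ −1, while male fragments should give about zero. With female fraction f, induction averages f cycles. A candidate removing fraction q of that shift produces a difference d = fq. For 80% power, each group therefore needs

n ≈ 16s²/(fq)².

Her pooled design sets f = 0.5, quadrupling n even before sex inflates the variance. She should order females and budget 16s²/q² per group. Evidence on males is limited, so pilot them separately beside females if they are needed.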